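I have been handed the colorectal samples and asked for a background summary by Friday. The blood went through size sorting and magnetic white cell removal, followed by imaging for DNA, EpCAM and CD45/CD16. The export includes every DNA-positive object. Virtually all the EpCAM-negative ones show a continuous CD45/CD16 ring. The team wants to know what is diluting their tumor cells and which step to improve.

A rushed summary blaming bare nuclei would send the team after the wrong problem. Those can dominate after this enrichment, escaping the beads because they lack surface antigens, and I would stain with concanavalin A if I had many DNA-only objects. But my export omits nothing, and virtually all the background has leukocyte surface staining. The ordinary reading holds: these are residual white cells. I will report them per milliliter of input blood and as a share of background, leave the stray exceptions unclassified, and recommend checking bead labeling and magnetic separation.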